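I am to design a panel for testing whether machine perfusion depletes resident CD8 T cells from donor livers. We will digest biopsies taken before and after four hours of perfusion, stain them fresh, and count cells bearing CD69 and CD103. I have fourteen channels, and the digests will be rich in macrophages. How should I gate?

Any shortcut that removes a lineage by one marker assumes that nothing else in this tissue has it. Markers often have unlisted owners. The protein MPP8 is used to track a gene-silencing complex, yet also sits on the genome without it.

My shortcut would be CD14. Liver CD8 T cells can acquire it, and those cells are enriched for residency markers and cytokine production. Dumping them would undercount residents, and any rise in CD14 could resemble depletion.

I will give CD14 a clean channel, dump CD19, and rely on lymphocyte scatter, strict singlets and CD3 to remove macrophages. Labs differ on this subset's size, so I will measure it at both times against a fluorescence-minus-one control, and include it in every resident count.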